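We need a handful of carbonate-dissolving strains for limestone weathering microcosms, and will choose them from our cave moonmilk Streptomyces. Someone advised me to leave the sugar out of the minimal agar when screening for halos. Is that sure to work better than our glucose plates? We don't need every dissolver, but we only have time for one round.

Yes, omitting sugar reveals far more dissolvers among moonmilk Streptomyces, roughly threefold, because glucose suppresses many on minimal agar. Glucose helps some on dilute nutrient agar, but that finds far fewer. The pattern spans diverse strains, though it isn't known to hold in every cave, and a few glucose plates alongside would check yours. You will miss the tenth or so that need glucose, and your microcosms must establish actual rock weathering. Use sugar-free minimal agar with 2 g/l CaCO₃, incubate for 4 weeks at 28°C, and pick your strains from the halo formers.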